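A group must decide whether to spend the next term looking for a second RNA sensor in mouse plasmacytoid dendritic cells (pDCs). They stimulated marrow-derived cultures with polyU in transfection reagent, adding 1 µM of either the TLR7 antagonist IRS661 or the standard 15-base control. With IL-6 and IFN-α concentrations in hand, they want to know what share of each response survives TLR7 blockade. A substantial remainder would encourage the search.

Start with what contributes to each well. Let B be the unstimulated vehicle baseline, S the response to polyU, and r the fraction that survives IRS661. A stimulated vehicle well reads V = B + S, and an antagonist well reads A = B + rS. Therefore r = (A − B) / (V − B), and inhibition is 1 − r.

A control well reads C = B + S + E, where E is the control oligo's own effect. Using it as the reference gives:

(A − B) / (C − B) = rS / (S + E).

This recovers r only when E is zero. If E equalled S, the remainder would appear half its true size, and the group might wrongly abandon the search. An inhibitory control makes E negative and inflates the remainder.

The standard 15-mer can make E positive. At 1 µM it can induce both cytokines unaided and increase polyU-driven IL-6 while scarcely moving polyU-driven IFN-α. E must therefore be checked for each cytokine. The evidence is narrow and the mechanism unknown, so any replacement needs checking too.

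1. Replace the 15-mer with a fully phosphorothioated 20-mer scramble of IRS661. Preserve base composition, remove the 5′ inhibitory motif, and avoid CpG dinucleotides and guanine runs. Choose a tested scramble or screen two.
2. Use both oligos at 1 µM. Because E depends on dose, revalidate after any increase.
3. Cross vehicle, scramble and IRS661 with medium, transfection reagent alone and complexed polyU. Measure both cytokines everywhere.
4. Require the scramble to remain at baseline without polyU. With polyU, require C/V near one across independent cultures, with uncertainty much smaller than the effect sought. Replace a stimulatory scramble, and titrate down an inhibitory one, keeping the oligos equimolar.
5. Calculate r using V and then C. Disagreement means that the control is shaping the answer, so decide on the search only once they agree.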